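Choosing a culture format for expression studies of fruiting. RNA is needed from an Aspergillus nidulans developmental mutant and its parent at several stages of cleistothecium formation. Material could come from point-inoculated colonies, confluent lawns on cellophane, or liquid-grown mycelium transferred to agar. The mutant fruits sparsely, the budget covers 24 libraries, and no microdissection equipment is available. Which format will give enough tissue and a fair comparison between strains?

I'd use confluent lawns on cellophane. They peel off cleanly, give plenty of tissue and are fairly uniform in age, whereas point colonies mix every stage. Liquid transfer gives tighter early synchrony and is the better choice if the mutant germinates slowly or conidiates poorly.

Spread about a million conidia per 9 cm plate of supplemented glucose minimal medium, seal, and incubate in darkness at 37 °C. Use two strains, four times and three independent cultures for your 24 libraries. Roughly 24, 48, 72 and 120 hours should span mycelium to maturing cleistothecia, but run a pilot first to check timing, RNA yield and fruiting on cellophane. Pool two or three plates per sample, freeze immediately in liquid nitrogen, and extract both strains in the same batches.

In the pilot, also try deep plates (40 to 45 ml) left unsealed, since the occasional mutant, such as an hmbB deletion, seems to need milder oxygen restriction. Include a point colony, as any improvement may be confined to its edge. If the mutant's lawns improve too, grow both strains that way.

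No format removes the main bias: sparse fruiting dilutes sexual transcripts, which can look like downregulation. Harvest both strains identically, without picking the mutant's best patches, and count and stage the structures on sister plates. Analyse the strain by time interaction, giving most weight to differences that precede visible divergence.

Freeze extra times, especially later mutant samples, so that qPCR can distinguish delay from failure. For key late genes, check cleistothecia picked with a needle from both strains.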